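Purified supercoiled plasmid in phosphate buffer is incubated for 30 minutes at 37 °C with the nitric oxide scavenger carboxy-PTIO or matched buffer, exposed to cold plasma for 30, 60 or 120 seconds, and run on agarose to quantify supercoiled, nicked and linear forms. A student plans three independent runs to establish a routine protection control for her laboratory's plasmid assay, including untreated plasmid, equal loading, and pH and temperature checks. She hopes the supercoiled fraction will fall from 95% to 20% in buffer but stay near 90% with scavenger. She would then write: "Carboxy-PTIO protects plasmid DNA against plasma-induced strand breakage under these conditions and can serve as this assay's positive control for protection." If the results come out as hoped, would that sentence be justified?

The first thing to check is whether anything besides the compound separates the two arms. Both receive the same incubation in matched buffer, and the pH and temperature checks cover unequal acidification or heating. Untreated plasmid shows what handling alone does, and a gap of 70 percentage points across three independent runs would be far beyond ordinary gel variation.

Next, could the gel make damaged DNA look protected? Supercoiled and relaxed forms bind stain somewhat differently, but that applies to both arms and is much too small to turn 20% into 90%. Any general dimming by carboxy-PTIO would largely cancel, because the fractions are calculated within each lane. The compound cannot reseal and supercoil a nicked plasmid, and selective loss of that much damaged DNA would be obvious in equally loaded lanes. Appreciable nicking by the compound itself would also be excluded by the 90% that stays supercoiled.

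That leaves specificity. Carboxy-PTIO reacts with species other than nitric oxide, and in plain phosphate buffer it could protect simply by competing with DNA for hydroxyl radicals. This would matter if she concluded that nitric oxide causes the breaks. Her sentence, however, claims only protection under these conditions, which holds whichever species is intercepted. A positive control for protection needs to work reproducibly in the assay, and her repeated runs at three exposure times test exactly that.

So yes, if the results come out as hoped, the sentence would be justified as written, and she should go ahead as planned.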